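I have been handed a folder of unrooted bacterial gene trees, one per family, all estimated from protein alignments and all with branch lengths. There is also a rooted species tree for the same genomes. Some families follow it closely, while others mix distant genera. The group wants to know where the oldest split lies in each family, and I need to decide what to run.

I should reconcile with loss/duplication/transfer costs of 1/2/5 instead of 1/2/3. Those mixed genera tempt me to make transfer cheap, but expensive transfers give better roots even when transfer is common.

Tuning won't save every family, because heavy transfer drags reconciliation roots toward the tips. So I'll first root everything by minimal ancestor deviation (MAD), which uses branch lengths, then reconcile and count transfers per leaf. Up to roughly 0.05, or 0.1 for nearly error-free trees, I'll take the reconciliation root. With more transfer or a shaky topology, I'll keep MAD's.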